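The soft-agar assay is meant to reveal whether cells can grow without attachment. However, a cancer line capable of doing so may form almost no colonies after several days in reduced serum, even when the assay itself supplies plenty. The cause has not been identified.

Leaf fluorescence after freezing is meant to rank cereals for hardiness. With the freezing procedure held constant, late-winter leaves rank them better than newly hardened ones, possibly because natural frosts condition their membranes. In each case, standardising the test leaves an influential earlier period untouched.

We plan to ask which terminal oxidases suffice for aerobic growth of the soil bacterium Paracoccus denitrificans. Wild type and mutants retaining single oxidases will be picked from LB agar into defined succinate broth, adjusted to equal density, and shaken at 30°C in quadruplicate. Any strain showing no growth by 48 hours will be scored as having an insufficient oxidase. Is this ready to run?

An inability is to be inferred just after an abrupt change of living conditions. Since cells remain marked by their former environment, they may fail the transition while being quite capable of life beyond it. LB occupies the position of the serum preculture or the field weather, and succinate broth that of the assay. The likely error would be to score a working oxidase as insufficient.

For Paracoccus this is only a suspicion, but it has an unexplained precedent. Bordetella bronchiseptica retaining only the oxidase Cta1 fails in defined Stainer-Scholte broth when taken from blood agar, yet grows much like wild type after passage on that broth's solid version.

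Add a check before scoring. Restreak every strain on the succinate medium set with about 1.5% agar, then inoculate broth at equal density from both kinds of plate. Growth only from succinate agar would implicate culture history, whereas failure from both would suggest a real defect in that broth. Sequence any rescued culture against its parent to check for suppressors.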